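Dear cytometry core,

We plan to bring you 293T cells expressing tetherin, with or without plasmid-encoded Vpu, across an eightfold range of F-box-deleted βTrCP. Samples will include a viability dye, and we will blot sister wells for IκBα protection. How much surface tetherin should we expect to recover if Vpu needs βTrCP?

Dear colleagues,

Dead cells can stain spuriously, but your dye will exclude them. What prevents a forecast is that your control and your question involve different proteins and different measurements. A competitor can succeed by one measure and do nothing by another.

You could therefore see protected IκBα and no tetherin recovery, even if Vpu needs the ligase. This construct can leave a dependent target unrescued throughout a titration while rescuing another. The evidence is narrow and the reason unsettled, but a flat curve won't exclude βTrCP.

For an interpretable answer, bring a sequence-verified βTrCP1/βTrCP2 double knockout, its parent, and separate add-backs of each paralog. We will divide staining without Vpu by staining with it for every line. If surface loss needs the ligase, that ratio should drop toward one in the knockout and recover with βTrCP2, Vpu's preferred paralog, but labs disagree on that requirement, and surface tetherin can stay low even when its degradation is blocked. Please also include Vpu's ligase-binding serine mutant in all four lines. It should match wild type in the knockout, although it can lose AP-1/AP-2 binding too, so some difference may remain.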